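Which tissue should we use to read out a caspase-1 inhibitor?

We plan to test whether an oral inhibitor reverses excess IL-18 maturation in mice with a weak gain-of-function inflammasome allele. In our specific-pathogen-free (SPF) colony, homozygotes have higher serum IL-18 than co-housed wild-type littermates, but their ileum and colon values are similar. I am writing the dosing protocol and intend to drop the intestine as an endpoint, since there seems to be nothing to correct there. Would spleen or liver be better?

Most intestinal IL-18 in an ordinary mouse depends on its commensals. That supply can swamp a weak allele's effect in perfectly matched littermates, so you have not excluded the gut. A drug-induced drop in SPF tissue could also just reflect suppression of normal, microbe-driven processing.

Your serum result helps justify germ-free rederivation before you choose endpoints. Without microbes, wild types should have very little gut IL-18, whereas mutants may keep making it.

Have heterozygous embryos transferred to germ-free mothers, then breed homozygous and wild-type littermates in isolators with verified sterility. Budget several months. Harvest whole ileum and colon alongside matched SPF mice of both genotypes, and assay everything together. Check that the wild-type signal collapses, test the genotype-by-housing interaction for each segment, and blot for the mature 18 kDa form.

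If germ-free mutants have more of that form, keep the intestine and compare inhibitor with vehicle under germ-free conditions. Do the untreated comparison first, because the approach has little validation across alleles and yours could require microbial ligands.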